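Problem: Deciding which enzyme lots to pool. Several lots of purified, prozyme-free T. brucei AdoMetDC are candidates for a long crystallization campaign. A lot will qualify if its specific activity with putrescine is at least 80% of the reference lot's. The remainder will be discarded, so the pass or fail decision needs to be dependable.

Action: Incubate 20–40 µM enzyme from every lot, including the reference, for 2 h at 37°C in paired tubes containing zero or 4 mM putrescine. Then introduce substrate and calculate activity per milligram.

Reason: By available accounts, this treatment lets the enzyme attain its full putrescine-supported rate while basal activity stays level. Readings taken on mixing may be low, and unequal waiting times could fail a sound lot or pass a poor one.

Decision: Pool the lots that meet the cutoff against a reference given the identical incubation.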